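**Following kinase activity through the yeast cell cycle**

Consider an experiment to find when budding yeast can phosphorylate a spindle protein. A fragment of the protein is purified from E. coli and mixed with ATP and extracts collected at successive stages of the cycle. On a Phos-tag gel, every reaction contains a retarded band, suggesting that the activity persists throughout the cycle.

That inference requires a baseline, because E. coli can phosphorylate even a fragment lacking a kinase domain. How often is uncertain, so run each preparation with and without phosphatase. If it contains a phosphatase-sensitive retarded band, dephosphorylate the batch, unless the kinase requires a priming phosphate. Repurify to remove the phosphatase, and check what remains. For every stage, calculate f = slow/(slow + fast) and subtract the value for a complete reaction stopped at time zero. Only this increase can be attributed to the yeast extract.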